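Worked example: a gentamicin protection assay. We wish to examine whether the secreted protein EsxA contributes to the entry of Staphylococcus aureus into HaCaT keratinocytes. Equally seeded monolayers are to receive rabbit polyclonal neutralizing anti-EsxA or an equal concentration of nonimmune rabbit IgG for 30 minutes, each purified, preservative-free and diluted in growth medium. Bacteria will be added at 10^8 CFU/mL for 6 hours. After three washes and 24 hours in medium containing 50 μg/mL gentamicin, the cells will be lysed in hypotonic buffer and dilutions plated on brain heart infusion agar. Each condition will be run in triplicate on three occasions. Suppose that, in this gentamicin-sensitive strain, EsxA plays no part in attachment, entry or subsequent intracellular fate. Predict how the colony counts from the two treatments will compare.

Gentamicin kills the extracellular bacteria, so the colonies represent bacteria that entered the keratinocytes and survived there. Since EsxA affects none of these steps, neutralizing it changes nothing that the assay measures. One might wonder about protein A on S. aureus, which binds the Fc region of rabbit IgG. However, both treatments supply the same concentration of rabbit IgG, so any effect of that coating is shared. Likewise, any loss of keratinocytes during the long, heavy infection should lower recovery equally in both groups. The anti-EsxA and nonimmune IgG wells should therefore give about the same colony counts, differing only by ordinary replicate variation.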